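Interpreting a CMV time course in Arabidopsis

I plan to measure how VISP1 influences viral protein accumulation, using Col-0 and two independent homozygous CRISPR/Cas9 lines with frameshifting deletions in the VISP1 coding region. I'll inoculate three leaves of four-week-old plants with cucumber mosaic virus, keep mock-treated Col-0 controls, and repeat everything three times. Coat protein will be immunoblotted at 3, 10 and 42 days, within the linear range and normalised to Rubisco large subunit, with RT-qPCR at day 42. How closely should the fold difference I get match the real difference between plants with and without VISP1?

The measured fold difference is coat protein per unit of Rubisco in a mutant, divided by the same quantity in infected Col-0. It matches the real difference if the mutants lack VISP1 function and Rubisco is comparable between genotypes. Antibody affinity and transfer efficiency should largely cancel, since the same proteins are compared within the linear range.

A frameshifted gene can sometimes yield a working product through downstream initiation or a functional truncated fragment, which would make the comparison understate the effect of loss. However, VISP1 is a small peptide, leaving little room for a shortened product that retains its interaction motifs. Substantial activity would also have to survive in both independent lines for them to mislead in agreement. Residual transcript would not itself imply residual function, and nothing here suggests such an escape.

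Rubisco deserves more attention, because infection and ageing can both lower it. Loss shared by the infected genotypes cancels at each time point, but extra loss in a sicker genotype does not. As a rough illustration, 20% less Rubisco in the mutant would turn a true threefold increase into 3.75-fold. Creating a twofold difference from nothing would require Rubisco to halve in one genotype relative to the other, which should be conspicuous in equally loaded lanes. A difference that large is unlikely at 3 or 10 days. A modest bias is more plausible at day 42, when total protein staining and RT-qPCR against stable reference transcripts can corroborate the result, although RNA and protein ratios need not be identical.

The measured fold difference should therefore track the real one in direction and approximate size, within ordinary immunoblot precision of roughly 20 to 30%. With leaves of matched age and position, and comparisons made within each time point, agreement between the two lines can reasonably be read as the effect of losing VISP1.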